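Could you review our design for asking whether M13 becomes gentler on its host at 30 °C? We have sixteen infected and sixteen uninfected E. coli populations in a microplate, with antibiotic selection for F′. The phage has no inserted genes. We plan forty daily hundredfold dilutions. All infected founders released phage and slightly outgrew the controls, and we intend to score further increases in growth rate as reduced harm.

Change both the transfer and the readout. With dilution alone, you could finish with no phage in most infected wells. Genome copy number and phage output fall as an infection becomes established, and the likely route to loss is the birth of phage-free daughters, although host resistance may contribute. Your antibiotic retains only the plasmid. A well that lost M13 could still grow fast, and you would score it as having gentler phage.

1. The evening before each transfer, inoculate uninfected ancestor from frozen stock into the experimental medium.
2. In the morning, dilute that overnight 1:100.
3. Give each new well 196 µl of medium, 2 µl of the preceding whole culture, and 2 µl of diluted ancestor. These susceptible cells probably keep production going by becoming newly infected.
4. Check the added fraction, f = A/(A + E), where A counts ancestral cells and E counts transferred cells, each as volume times density. Similar overnight densities give about 1%. Otherwise, alter the dilution.
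5. Treat the sixteen controls the same way, so that both groups experience equal immigration.
6. At every fifth passage, including the fortieth, filter samples from all wells and spot 2 µl on a 0.7% agar overlay seeded with ancestor. Positive controls would indicate cross-contamination among your supposedly uninfected wells. A spot shows production without measuring the proportion infected.
7. Run PCR for phage genes on populations with negative spots, because defective or integrated copies may survive.
8. Finally, infect the ancestor with evolved and original phage and compare its growth. A phage that looks harmless in its own hosts may still hurt the ancestor.

Treat 1% as a workable starting point, since the optimum is unknown. It also adds horizontal transmission, which you should report when interpreting harm. If you specifically want to test predominantly vertical transmission, leave that treatment unsupplemented and give it extra replicates to allow for losses.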